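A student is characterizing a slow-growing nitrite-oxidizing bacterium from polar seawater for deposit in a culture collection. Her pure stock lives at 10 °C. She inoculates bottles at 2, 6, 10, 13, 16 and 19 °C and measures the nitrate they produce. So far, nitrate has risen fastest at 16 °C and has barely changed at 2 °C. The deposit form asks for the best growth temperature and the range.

Question 1. Most people would enter 16 °C straight away. Why is that premature?

Answer. One batch covers few doublings, and a cold-adapted organism may begin quickly at a temperature where it later fades. Even a second batch can mislead, because slowing may continue. The evidence comes from a single ammonia oxidizer, so she must test whether it applies to her bacterium.

Question 2. How should she obtain the value for the form?

Answer. She should keep triplicate lines at 13, 16 and 19 °C, plus 10 °C controls, for at least three passages, transferring at a fixed nitrate concentration and dilution. Each rate is the slope of ln(nitrate) over time while accumulation is exponential. She eliminates temperatures whose rates or final nitrate keep slipping relative to controls, adding passages when unsure. The fastest stable temperature is her answer, and it may still be 16 °C.

Question 3. Can she list 2 °C as too cold?

Answer. She cannot yet, because the cold end may need about a year. She should compare small gains with uninoculated bottles, account for evaporation and confirm growth by counting cells.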